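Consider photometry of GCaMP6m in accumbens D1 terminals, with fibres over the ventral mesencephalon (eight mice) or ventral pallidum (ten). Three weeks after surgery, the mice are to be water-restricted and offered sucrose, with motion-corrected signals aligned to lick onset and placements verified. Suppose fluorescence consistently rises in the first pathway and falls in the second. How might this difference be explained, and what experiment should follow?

Terminal fluorescence reports calcium in a population of axons, so it reflects both somatic firing and local presynaptic control. Opposite signals could therefore come from different D1 neurons or from differently regulated branches of the same neurons.

The first possible distortion is optical. GCaMP6m buffers calcium and dims with acidification, excitation light bleaches it, haemoglobin absorbs its signal, and licking moves the brain and patch cord. However, buffering mainly blunts transients, bleaching is too slow to follow lick onset, and motion is corrected. Blood volume or pH would have to outweigh the calcium signal consistently at just one site. That is conceivable for a small, slow dip, but unlikely for a prompt, substantial one.

The second concerns what each fibre samples. Viral expression fills whole axons, and midbrain-bound axons pass through the pallidal region, so the pallidal fibre may collect their light. Their rising signal would mask a fall rather than create it. Implant scarring and incomplete expression at three weeks would likewise reduce amplitude without reversing its sign, while surgical anaesthetic will have long cleared.

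The third is that sucrose solution also supplies water to a thirsty animal and evokes licking. Both groups share these effects, so the pathway difference stands, although it cannot yet be assigned to sweetness.

The likeliest explanation is that at least partly distinct D1 populations are oppositely engaged during consumption, with midbrain-projecting cells recruited and pallidum-projecting cells suppressed. Because some D1 axons branch to both targets, the next experiment should be two-colour retrograde labelling from both sites in the same mice, with D1 identification and small pallidal injections to limit uptake by passing axons, followed by projection-defined somatic imaging during licking. Largely separate cells with opposite responses would confirm this reading. Extensive overlap with uniformly rising somatic activity would instead favour local inhibition of pallidal terminals.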